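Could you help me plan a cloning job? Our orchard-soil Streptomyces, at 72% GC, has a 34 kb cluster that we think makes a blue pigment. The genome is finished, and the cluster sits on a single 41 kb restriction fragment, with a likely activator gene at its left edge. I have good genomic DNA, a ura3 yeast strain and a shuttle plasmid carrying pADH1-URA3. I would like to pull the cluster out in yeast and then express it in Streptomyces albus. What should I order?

Order primers for two arms of roughly 1 kb, and put those arms on opposite sides of the whole pADH1-URA3 cassette. The familiar position between promoter and gene accepts only about 130 bp, forcing you to use tiny hooks that may catch nothing. Keep the cassette, though, or most colonies will contain empty plasmid.

1. Pick both arms within your 41 kb fragment. Include the activator's full upstream region, since clipping it could silence the cluster.
2. Join promoter to URA3 through a short PmeI linker, removing any stuffer. Check that PmeI cuts nowhere else in the design.
3. Assemble left arm, cassette and right arm into a cassette-free backbone, with the arms oriented as in the genome.
4. Cut with PmeI and add 0.1–0.2 µg to spheroplasts along with 2–4 µg digested genomic DNA.
5. Select for your backbone marker with 1 mg/ml 5-FOA. Cells that rejoin the cut die, while those that exchange cassette for cluster live.
6. Test the left end, center and right end by PCR, and restriction-map the positives.

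Experience with this design is too limited to promise a yield, so screen even a sparse plate.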